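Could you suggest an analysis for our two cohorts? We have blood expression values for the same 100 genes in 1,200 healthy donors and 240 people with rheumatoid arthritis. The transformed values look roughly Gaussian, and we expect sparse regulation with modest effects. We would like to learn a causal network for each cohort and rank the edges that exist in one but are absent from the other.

Your two rankings need different treatment of the healthy cohort. Its size reveals faint shared edges that the patient data miss, so simply comparing two fitted graphs would exaggerate what the disease removes.

1. Simulate sparse network pairs with 1,200 and 240 observations. Use them to choose between PC and FGES and to set cutoffs for the scores below, for instance by maximizing F1.
2. Bootstrap the patients, drawing 240 with replacement and refitting each time. Call each edge's frequency fPatient.
3. For healthy-only edges, bootstrap the donors at the full 1,200 and rank by fHealthy,full − fPatient. Resist equalizing here. It would suppress false differences, but usually at a greater cost in real ones.
4. For patient-only edges, repeatedly draw 240 donors without replacement and rank by fPatient − fHealthy,matched. This takes no power from the patients and typically ties or improves AUROC.

If precision matters most in step 4, also try full-size bootstrapping in your simulations, since matching has no consistent advantage there. Expect some faint shared edges to remain on the healthy-only list.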